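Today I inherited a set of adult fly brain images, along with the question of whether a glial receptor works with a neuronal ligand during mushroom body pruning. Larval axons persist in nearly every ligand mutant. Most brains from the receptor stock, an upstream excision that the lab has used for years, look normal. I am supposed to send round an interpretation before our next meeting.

Writing "a second receptor compensates" could mistake leftover protein for redundancy. This excision spares the coding exons, and a little receptor might prune most axons. I will blot early pupal brains alongside wild type. If protein remains or the blot is unclear, I will get a coding deletion and verify protein loss. Then I will score penetrance and severity beside the excision, the ligand null and wild type. A match with the ligand null supports a shared pathway. Double mutants become worthwhile if the verified null is still milder.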